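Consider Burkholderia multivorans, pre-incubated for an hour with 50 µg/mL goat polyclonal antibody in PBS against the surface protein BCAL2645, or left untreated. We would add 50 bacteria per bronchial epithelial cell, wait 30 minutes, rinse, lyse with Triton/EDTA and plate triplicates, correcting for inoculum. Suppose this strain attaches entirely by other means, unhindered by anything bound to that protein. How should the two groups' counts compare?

An adhesion assay counts the live bacteria that stay with the epithelial cells after rinsing. Triton/EDTA releases them, and plating gives colony counts that we express as a fraction of the inoculum. After only 30 minutes, there has been little time for growth or invasion, so we are mainly measuring attachment. An antibody lowers that figure when it covers an adhesin or physically obstructs another contact with the cell.

Here, the strain attaches by other means, and antibody bound to BCAL2645 does not get in their way. Treated bacteria may well be coated with antibody, but they retain everything they need to stick.

We might wonder whether an hour with antibody could kill some bacteria, lowering the counts without affecting attachment. That would ordinarily require active complement or phagocytes, and antibody in PBS supplies neither. Binding alone is generally not bactericidal, and correcting for the viable inoculum in each group would account for any small loss during pre-incubation.

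We therefore expect the two groups to give about the same corrected counts, with a treated-to-untreated ratio near one and differences within the ordinary scatter of the triplicates. For illustration, if 2% of the untreated inoculum attaches, which is about one bacterium per epithelial cell, we should recover roughly 2% of the antibody-treated inoculum too.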